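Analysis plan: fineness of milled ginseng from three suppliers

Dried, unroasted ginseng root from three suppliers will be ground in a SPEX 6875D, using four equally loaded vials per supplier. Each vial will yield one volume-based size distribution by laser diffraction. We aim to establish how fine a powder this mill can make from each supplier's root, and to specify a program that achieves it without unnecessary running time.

The particle size at which ginseng levels off in this mill depends on the rate, and is about twice as large at the maximum of 15 cycles per second (CPS) as at 10. Even tripling the time at 15 does not remove the difference, so a time series at full speed would understate the fineness attainable.

All vials will therefore run at 10 CPS for four 3.5-minute cycles, with a 5-minute precool and 1-minute cooling intervals. Longer cycles offer no gain.

The primary outcome will be D[3,2] = 1/Σ(vᵢ/dᵢ), the surface-weighted mean, where vᵢ is the volume fraction at diameter dᵢ. We expect roughly 15 µm. The 90th-percentile diameter will describe the remaining coarse fraction. Both will be summarized by supplier as a mean and range.

Any root that comes out much coarser will be milled at 8, 10, 12 and 15 CPS, using four 3-minute cycles and duplicate equal loads in mixed order. If the finest rate beats 10 by more than the duplicate spread, we will adopt it for that root and then tune duration. Otherwise, we will specify 10 CPS.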